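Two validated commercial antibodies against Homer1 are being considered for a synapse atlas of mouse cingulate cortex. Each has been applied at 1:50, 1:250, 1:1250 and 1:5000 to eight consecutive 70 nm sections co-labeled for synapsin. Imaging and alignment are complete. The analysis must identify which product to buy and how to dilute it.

Detection. Pixel values will become foreground probabilities through Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution and the statistics come from that channel's image. We will take products over 0.2 × 0.2 µm, require persistence through two neighboring sections, and combine Homer1 with synapsin within 0.6 µm. An initial threshold of 0.9 will be reviewed visually and then frozen.

Product. The antibody with the higher synaptic fraction (detected synapses/Homer1 puncta) will be preferred, with density settling a tie. Fraction suits this comparison because it should depend little on concentration.

Dilution. We will select a dilution that sustains density (detected synapses/volume), unless another improves fraction substantially. We will not search for a peak fraction, since weaker staining loses puncta at and away from synapses at similar rates. An apparently specific stain could thus leave most synapses out of the atlas.

Assumptions. These expectations come from sparse evidence. We will inspect both curves for each antibody and restain if the ranking changes with dilution.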